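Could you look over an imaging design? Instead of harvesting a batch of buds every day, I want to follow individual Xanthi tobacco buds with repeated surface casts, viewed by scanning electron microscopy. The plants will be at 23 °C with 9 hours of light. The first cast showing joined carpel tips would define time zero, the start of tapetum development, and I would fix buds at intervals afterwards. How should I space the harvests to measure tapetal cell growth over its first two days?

Define the start of tapetum development from anther sections, and begin fixing buds while their carpels are still open. In Xanthi under your regime, the inner tapetum can appear about two days before the tips fuse, so your schedule could miss the whole period you want.

1. Collect buds from several plants, covering pistil lengths of about 0.5–1.5 mm. Include plenty whose tips are close but separate.

2. Make a final cast of each bud, then fix and section that very specimen. Tips may look joined before the tissues have united, although the evidence for this is slim. Your paired casts and sections will show whether it affects you.

3. Enter carpel fusion, inner tapetum and outer tapetum separately. This is the step that matters most. Expect nearly closed buds to have distinct sporogenous cells and an inner tapetum, with the outer layer still missing.

4. Order the buds by pistil length or estimated age. For age, use the plastochron index, measuring corollas daily on separate plants to obtain the interval between successive flowers at each cyme position. Do this in your own chamber, since early development can take two to three times as long in short days as in continuous light.

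5. Check that the sectioned stages fall in sequence. Even then, don't assume that the scale locates onset, because pistils linger near 0.6 mm at that point and neighbouring ages overlap.

Why would the tapetum arrive ahead of fusion when the Koltunow table implies otherwise? Most likely the carpels are simply slow to close, as they remain open while the anthers pass from −7 to −5. Cultivar, lighting or calling the inner layer alone a tapetum might also account for it.

Keep the casts for describing the pistil, and start your growth series with the earliest buds whose sections contain an inner tapetum.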